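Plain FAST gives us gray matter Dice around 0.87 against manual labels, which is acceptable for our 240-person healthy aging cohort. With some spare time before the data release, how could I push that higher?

I'd try better brain masks and bias correction first, then age-matched priors, but 0.87 is already respectable, and you may gain only a point or two. If you have a second rater's labels, check their agreement with the first. If that's around 0.90, there's little measurable room left.

Before tuning, set aside a third to a half of your labeled scans for one final test. On the rest, overlay the disagreements, because their location tells you what to change. Errors along the outer surface usually mean retained dura or clipped cortex, so try SynthStrip or adjust BET. Broad regional errors suggest residual bias, for which N4 before FAST is worthwhile. For a thin rim at the gray/white boundary, try -H at 0.05, 0.1 (the default) and 0.2, and compare the hard segmentation with the gray partial volume map thresholded at 0.5.

In an aging cohort, also look for white matter lesions, which are dark on T1 and get labeled gray. If you have FLAIR, segment them with BIANCA or LST and run lesion_filling before FAST. This may barely move Dice, but it removes an age-related bias, so it's the change your users would benefit from most. FAST also tends to miss parts of the thalamus and pallidum. If your manual labels count those as gray, merging in FIRST's deep gray structures is an easy gain.

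Build the priors from your plain FAST results, since standard MNI priors can bias FAST even as initialization, and averaging carries some of that forward. Leaving out the test scans, make a nonlinear template per decade, warp the partial volume maps to it and average each tissue. Resegment with those priors (-A, with the transform in -a), adding -P so they also guide the final classification. The gain is less certain for white matter and at older ages, so check both against your labels.

For an alternative method, try SPM or CAT12, whose tissue priors help with nonbrain tissue, or SAMSEG if you have T2 or FLAIR to use alongside the T1. Training nnU-Net probably offers the highest Dice if you have a few dozen fully labeled brains, though it will learn your raters' habits too.

I'd give this a week, and switch only if the improvement holds across most held-out scans without making volume error more dependent on age. Then rerun all 240 identically. Otherwise, release plain FAST with its version, settings and validation score, which is a perfectly sound result.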